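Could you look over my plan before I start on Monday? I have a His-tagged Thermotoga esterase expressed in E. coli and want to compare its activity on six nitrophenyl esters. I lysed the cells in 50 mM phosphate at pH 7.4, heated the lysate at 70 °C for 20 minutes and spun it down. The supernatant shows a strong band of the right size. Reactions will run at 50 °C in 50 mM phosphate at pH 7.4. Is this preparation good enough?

Yes, go ahead with the heated supernatant. Heat enrichment can cause trouble when an enzyme prepared near neutrality is later moved into acid, where it may precipitate and appear inactive. Your reactions use the same pH 7.4 buffer in which the enzyme was heated and clarified, so that shift never happens and gives you no reason to add affinity purification. Run the usual small pilot to confirm that it stays soluble and turns over a known ester under assay conditions. Then compare initial rates, subtracting an enzyme-free blank for each substrate.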